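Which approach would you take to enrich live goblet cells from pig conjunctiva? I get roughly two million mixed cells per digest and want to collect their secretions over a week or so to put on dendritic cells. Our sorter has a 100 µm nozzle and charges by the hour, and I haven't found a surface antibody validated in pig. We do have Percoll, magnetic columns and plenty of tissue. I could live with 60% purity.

I'd enrich by explant culture. Goblet cells are fragile after digestion, and two million mixed cells will leave you few after any separation. Selective outgrowth works for rodent and human conjunctiva and makes use of your plentiful tissue, though you'll need to confirm it in pig.

Take forniceal and palpebral conjunctiva, strip off the stroma, and anchor 1 to 2 mm pieces in six-well plates with barely enough medium to cover them. Use RPMI 1640 with 10% FBS, 2 mM glutamine and antibiotics. Feed every two days, scrape away fibroblastic patches, and remove the explants once outgrowth is established. At about two weeks, check sister wells with Alcian blue/PAS and MUC5AC staining, using pig conjunctiva as the positive control. Use primary or first-passage cultures, since mucin production tends to fade. Staining and some secretion can outlast production in serum-free human outgrowths. That may not hold for pig cells in serum, so in your first run compare MUC5AC mRNA and full-size protein with fresh epithelium at the start and end of collection.

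If you need freshly isolated cells, or the outgrowths miss 60% or stop making MUC5AC, try Percoll. Pool several digests, treat with DNase, and start with 20, 30, 40 and 50% isotonic steps at 500 g for 20 minutes with the brake off. Mucin-filled cells should tend to run light, but cytospin every interface. I'd keep the sorter for cleaning up that fraction, using low pressure and testing live, large, high side scatter cells. The magnetic columns are only useful for depletion, such as removing leukocytes with anti-pig CD45.

For collection, wash well and condition a small volume of your dendritic cell medium for 24 to 48 hours at a time across the week. Clear it at 300 g, freeze aliquots at −80°C, and recheck purity at the end. Avoid 0.22 µm filtration, which removes much of the mucin, and carbachol, which can affect dendritic cells directly.

Start with 10, 25 and 50% conditioned medium, alongside medium incubated without cells and medium from goblet-poor cultures. Test for endotoxin, since a little carried over from the tissue could account for the whole dendritic cell response.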